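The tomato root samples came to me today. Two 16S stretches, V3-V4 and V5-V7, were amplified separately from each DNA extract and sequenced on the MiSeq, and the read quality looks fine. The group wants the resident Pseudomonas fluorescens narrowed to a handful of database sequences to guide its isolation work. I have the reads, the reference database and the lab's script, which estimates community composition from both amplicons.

Ordinarily I would trust the combined output, but the script models read counts, so lopsided amplification or base-calling errors could add candidates. I therefore need whole-community fits from each amplicon alone too, with matching settings.

For each fit, I will pool every P. fluorescens group, spread each group's frequency evenly over its references, and scale those shares, p, to total one. I will record all three ambiguities, exp(−Σ p ln p), and shortlist from the smallest. Narrower may still be wrong, so I will verify against both amplicons' reads.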